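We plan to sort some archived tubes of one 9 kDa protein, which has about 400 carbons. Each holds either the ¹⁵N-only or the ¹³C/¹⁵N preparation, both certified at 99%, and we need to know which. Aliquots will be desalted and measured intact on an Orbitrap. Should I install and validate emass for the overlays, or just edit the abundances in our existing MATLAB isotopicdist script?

Oxidation in storage needn't concern you, since a few 16 Da additions can't bridge the gap between these preparations.

You would be running a natural-abundance tool far from its intended range, where numerical defaults can spoil a prediction. Near full labeling, isotopicdist can indeed misplace protein peaks by more than 15 ppm, probably for that reason. This defeats a joint fit of carbon and nitrogen enrichment, which needs 1 ppm accuracy and a direct calculator such as emass.

To mislead you, however, the error must rival the difference you are judging. It is on the order of 0.14 Da, while your candidates lie nearly 400 Da apart.

Use the existing script. Simulate one pattern with 99% ¹⁵N alone and another with both labels at 99%, then assign each tube to the envelope that it sits beside.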